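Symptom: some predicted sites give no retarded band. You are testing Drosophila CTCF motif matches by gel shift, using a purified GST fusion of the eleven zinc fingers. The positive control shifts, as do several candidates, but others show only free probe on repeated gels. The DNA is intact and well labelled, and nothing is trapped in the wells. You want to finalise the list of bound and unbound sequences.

Possible cause: The blank lanes may reflect your construct. Separated from the rest of fly CTCF, the fingers bind some true sites and miss others, so a working positive control does not validate the negatives. Other parts of the protein may assist binding, or the fragment may fold poorly. No dependable miss rate is available.

Remedy: Mark these candidates as unresolved and repeat them with the entire protein.

1. Clone the complete coding sequence behind GST and express it in E. coli. Fear of degradation is no reason to shorten it, because bacteria yield enough active material for gel shifts.

2. Check the purified fusion by SDS-PAGE. Its calculated mass is near 120 kDa. If you see extensive breakdown, lower the induction temperature first.

3. Prepare PBS at pH 7.4 with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Add a labelled 150–250 bp probe and 0.2 µg of protein, then leave for 15 minutes at room temperature.

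4. Set up controls with GST alone, a known site and an unrelated probe. If you run the old fusion alongside, match molar amounts by dividing nanograms by kDa to obtain picomoles.

5. Run the reactions through 3.5% native polyacrylamide in TAE at 4°C, applying 12 V/cm for three hours.

6. Titrate the full-length protein against anything still unshifted. List a sequence as unbound only if it never moves in a series that shifts the known site.

7. With clean controls, list any newly shifted sequence as bound. Mutate its motif if you doubt the specificity.

Keep the old preparation for sites it is known to bind, where it can help distinguish single from double occupancy. Before describing any site as occupied in cells, test it by chromatin immunoprecipitation.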